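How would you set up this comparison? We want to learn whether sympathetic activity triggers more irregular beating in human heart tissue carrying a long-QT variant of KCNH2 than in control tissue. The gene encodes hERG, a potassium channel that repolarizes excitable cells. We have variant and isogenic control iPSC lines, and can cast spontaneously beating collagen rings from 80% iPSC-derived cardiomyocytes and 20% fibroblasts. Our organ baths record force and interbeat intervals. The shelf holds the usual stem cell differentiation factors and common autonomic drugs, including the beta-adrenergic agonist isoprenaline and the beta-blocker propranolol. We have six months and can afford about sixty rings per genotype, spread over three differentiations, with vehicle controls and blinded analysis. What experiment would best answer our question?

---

The simplest design is an isoprenaline dose response in both genotypes, with propranolol as a specificity control. Its adequacy depends on whether a bath agonist represents sympathetic activity for this particular gene.

Isoprenaline gives both genotypes the same input. However, hERG is known to be expressed in neurons as well as myocytes, and related currents restrain repetitive firing. A variant could therefore increase noradrenaline release while also weakening cardiac repolarization. That is a possibility, but rings containing only myocytes and fibroblasts cannot reveal it. Nerves also deliver transmitter locally within seconds, whereas bath drug spreads over minutes and acts more evenly. A negative isoprenaline result would leave the question open.

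Adding neurons looks feasible. Sympathetic differentiation takes roughly four to six weeks using common factors, and innervation perhaps another four. Three staggered batches and a pilot fit within six months, although immature connections are a real risk.

Spontaneous rate could also obscure the answer, since accelerating from 60 to 100 beats per minute shortens repolarization and can suppress pause-dependent events. Yet acceleration is part of the response being tested, and recording onset and recovery captures the vulnerable transitions. Lack of voltage recording is no obstacle either, because irregular beating is the stated outcome.

The best experiment is therefore a crossed co-culture, with variant or control rings innervated by variant or control iPSC-derived sympathetic neurons. Per cardiac genotype, 24 rings receive each neuronal genotype and 12 remain without neurons, giving eight, eight and four per differentiation. Each group is split between vehicle and nicotine, which activates the neurons, followed by washout and a final isoprenaline challenge. The blinded endpoint is the change in the fraction of irregular beats, compared within differentiations. Only fairly large effects will be resolved.

The pilot must show that nicotine accelerates innervated rings, that propranolol blocks this, and that neuron-free rings barely respond. With that established, the matched pairs answer the main question, and the mixed pairs show whether any excess arises from nerve, muscle or both.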